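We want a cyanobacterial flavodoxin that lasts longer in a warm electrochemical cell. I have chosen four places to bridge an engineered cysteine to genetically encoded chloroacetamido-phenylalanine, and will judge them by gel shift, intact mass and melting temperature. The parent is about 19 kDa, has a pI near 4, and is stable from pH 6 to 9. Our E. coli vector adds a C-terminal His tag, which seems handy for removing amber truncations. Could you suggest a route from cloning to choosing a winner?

The most important change is to put a TAA stop before that tag. With this electrophile, His tagging and nickel purification can yield dimers and oligomers even where the geometry is good, so you might discard your best design. Cutting the tag off later may come too late.

Because your protein is acidic, use anion exchange. Lyse in low-salt buffer at pH 6, which should also slow thiol reactions, load onto Q Sepharose, and elute with a salt gradient. Check fractions on a gel and leave out those rich in truncated chains. Concentrate the pool, hold it overnight near pH 8.5 to encourage the staples to close, and return it to pH 7. Gel filtration will remove leftover dimer.

Now compare the sites. Look for a 36 Da loss and, for long-range staples, faster migration than the parent. Measure flavin retention and electron transfer as well as melting temperature, because a closed staple can still harm function.

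The tag warning rests on limited experience with myoglobin, and its cause is unknown. If untagged flavodoxin is hard to purify, compare both routes on one variant.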